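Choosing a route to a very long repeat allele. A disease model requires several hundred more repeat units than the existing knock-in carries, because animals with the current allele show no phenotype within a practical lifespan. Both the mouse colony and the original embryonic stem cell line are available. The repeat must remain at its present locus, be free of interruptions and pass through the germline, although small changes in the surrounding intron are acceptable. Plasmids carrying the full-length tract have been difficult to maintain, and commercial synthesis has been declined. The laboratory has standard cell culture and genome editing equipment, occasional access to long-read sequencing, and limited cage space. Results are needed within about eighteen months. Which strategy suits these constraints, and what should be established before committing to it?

The best fit is to expand the repeat in place in the ES cells, using a Cas9 cut in the adjacent intron. Repair can lengthen the tract without a donor, and small flanking indels are acceptable here. Yield depends on the locus, so commit only after a three-month pilot.

First establish that the line has a normal karyotype, remains germline competent and carries a pure tract. Validate a sizing assay that detects long alleles, ideally Southern blotting, and check that existing evidence predicts a phenotype at the target length.

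Test two to four guides cutting within about 30 bp of either end, away from splice signals, with both nuclease and nickase. For a long FXN GAA tract, favor wild-type Cas9 ribonucleoprotein: one break can add roughly 100 to 200 units in a few percent of clones, whereas a nick may add none. At C9orf72, nicking does expand the tract, with fewer deletions than cutting. Results vary between laboratories and motifs, so let the pilot decide. Screen 200 to 300 clones from the best conditions, pursuing PCR failures as possible expansions or primer site deletions. Favor clones with an intact guide site, because another round may be needed. Reserve long reads for confirming purity and flanks in finalists.

Inject two or three clones by month eight, allowing germline pups by about month thirteen, and size every carrier. This leaves little time for aging, so a late phenotype would miss the deadline.

If the pilot yields no substantial gains, use a donor built by cell-free ligation or maintained in a linear vector. Selective breeding is preferable only if colony records already show large intergenerational jumps, as small gains would exhaust the time and cages.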